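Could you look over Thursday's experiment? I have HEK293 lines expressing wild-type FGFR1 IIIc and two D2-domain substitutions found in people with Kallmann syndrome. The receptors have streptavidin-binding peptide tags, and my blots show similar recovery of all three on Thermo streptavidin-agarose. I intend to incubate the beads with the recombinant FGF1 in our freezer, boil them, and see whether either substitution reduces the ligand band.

Switch to FGF2 before Thursday. Although FGF1 is less basic, it can stick to this resin without any receptor, so a defective variant could still give a convincing band.

Add 5 µg FGF2 to each of your three preparations and to a fourth tube holding the same volume of empty resin. After an hour at 4°C, wash with buffer containing 0.3% Nonidet P-40, follow with PBS, then elute and blot. This advice rests on limited evidence, so make sure the fourth lane is far weaker than wild type before interpreting either substitution.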